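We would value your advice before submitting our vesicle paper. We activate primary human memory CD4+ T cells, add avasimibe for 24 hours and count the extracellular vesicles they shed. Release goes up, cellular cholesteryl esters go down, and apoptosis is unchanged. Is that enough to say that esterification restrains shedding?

It isn't, because avasimibe can also lower glucosylceramide synthase activity, raising membrane ceramide and depleting hexosylceramide. Whether that drives shedding is unknown. Quantify both plasma membrane lipids, and check each donor for a reduced hexosylceramide/ceramide ratio against vehicle. Above all, count vesicles side by side after vehicle, avasimibe, pactimibe and eliglustat, with the two SOAT inhibitors depleting esters equally. Choose eliglustat to block the synthase because D-PDMP disturbs other pathways. Keep your claim if pactimibe alone mimics avasimibe without altering sphingolipids. If eliglustat alone does, suspect the synthase, and if both do, consider both enzymes.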